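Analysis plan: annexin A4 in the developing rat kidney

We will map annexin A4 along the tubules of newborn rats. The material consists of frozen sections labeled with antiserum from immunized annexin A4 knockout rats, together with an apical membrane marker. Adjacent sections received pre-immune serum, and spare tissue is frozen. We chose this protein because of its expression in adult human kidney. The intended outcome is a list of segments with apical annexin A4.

Expression will be established before any segment is scored, since adult human tissue cannot stand in for newborn rat tubules. We will blot isolated segments for A4 and the other annexins beside an A4-rich tissue. Each blot will carry 25 µg of lysate per lane and about 2–8 ng of purified standards, adjusted to bracket the signals. Bands will be assigned by their loss in the corresponding knockout tissue.

This takes priority because the immunized rats may have made antibodies against annexins they retain. In a segment with little A4, another apical annexin could produce all the fluorescence, with good marker overlap and a blank pre-immune section.

We will then stain age-matched wild-type, A4-null and available paralog-null kidneys identically. Only signal lost in A4-null sections will count as A4. If the serum cross-reacts, we will adsorb it against the purified paralog and repeat the validation.

Unvalidated segments will be reported as showing apical antiserum labeling. Where A4 is scarce and a recognized paralog abundant, we will state that the labeling may well represent that paralog.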